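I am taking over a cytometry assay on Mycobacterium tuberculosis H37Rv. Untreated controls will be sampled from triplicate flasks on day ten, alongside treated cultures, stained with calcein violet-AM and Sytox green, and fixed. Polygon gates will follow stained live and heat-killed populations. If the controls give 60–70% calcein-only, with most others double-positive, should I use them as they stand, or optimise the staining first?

A modest signal after a killing step makes me pause. It is easy to forgive processing for losses that it never caused, since retained labels can be much tougher than cells. In this assay, exponential cultures still read about 90–95% calcein-only after formaldehyde, so settling for 65% in those would put the baseline far too low.

That mistake requires a young culture, though, and mine will be ten days old. Untreated H37Rv falls to about 70–80% after a week and around 60% by day 11, mainly by becoming double-positive, while colony counts stay high. The supposed result is just what age predicts, and optimising would mean trying to remove a real property of the cells.

I'll keep the staining unchanged and compare each treated culture with these controls of the same age.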